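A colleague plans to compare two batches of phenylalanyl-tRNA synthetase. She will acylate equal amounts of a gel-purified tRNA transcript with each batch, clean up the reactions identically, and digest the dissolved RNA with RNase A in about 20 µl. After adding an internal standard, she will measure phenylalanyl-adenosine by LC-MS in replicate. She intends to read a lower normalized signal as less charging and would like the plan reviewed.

Her reading is sound. Signal can mislead when probe-captured tRNA is digested on streptavidin beads in a small volume. There, doubling beads that already cover the probe loses over half the signal, an effect established for one tRNA and one bead type. Her transcript is digested in solution and never meets a bead, so she has no bead mass to match or test. She should sum the two isomer peaks, normalize to the standard, and go ahead as planned, reporting a reproducibly lower signal from equal input as less charging.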